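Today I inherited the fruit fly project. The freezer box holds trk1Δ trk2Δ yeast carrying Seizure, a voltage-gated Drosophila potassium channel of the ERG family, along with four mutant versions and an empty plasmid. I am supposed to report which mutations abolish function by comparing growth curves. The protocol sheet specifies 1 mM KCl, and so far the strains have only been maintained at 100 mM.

I doubt that 1 mM will distinguish anything. A channel opened by depolarisation should be mostly closed in yeast, and its relative hERG rescues at roughly 5–10 mM while failing at 1 mM. I could end up calling every allele inactive. I will grow unmutated Seizure beside the empty plasmid across 0–100 mM KCl, with close spacing between 5 and 20. My working concentration will sit just under the point where the empty plasmid takes off. Labs disagree about hERG rescue, so I need to see a repeatable gap with Seizure before judging mutants.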